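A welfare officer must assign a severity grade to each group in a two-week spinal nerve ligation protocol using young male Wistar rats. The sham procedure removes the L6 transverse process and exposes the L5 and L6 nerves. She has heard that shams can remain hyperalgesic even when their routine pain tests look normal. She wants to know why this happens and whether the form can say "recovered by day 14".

Question 1. Why would a sham remain hyperalgesic?

The operation probably leaves local hypersensitivity. Bone removal and irritation from isolating the nerves are candidate causes, but neither has been demonstrated, and visible scars can also sway scorers. The observation itself is that at least some shams outscore naive rats on the operated side at two weeks, without detectable differences in threshold or weight bearing.

Question 2. How can she find out whether these shams are affected?

Outcomes depend on the laboratory, so she needs local measurements. The team should grade responses to above-threshold filaments at baseline and day 14 in ligated, sham and age-matched naive rats, using coded footage that hides the back. They should then compare signed changes from baseline. These stimuli hurt and belong in the severity assessment too.

Question 3. What should the form say?

Recovery on this measure requires high ligated scores and a sham-minus-naive confidence interval wholly beneath a meaningful excess, judged from naive retest variation. Without that evidence, she should strike out "recovered" and grade the shams allowing for hyperalgesia through day 14.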